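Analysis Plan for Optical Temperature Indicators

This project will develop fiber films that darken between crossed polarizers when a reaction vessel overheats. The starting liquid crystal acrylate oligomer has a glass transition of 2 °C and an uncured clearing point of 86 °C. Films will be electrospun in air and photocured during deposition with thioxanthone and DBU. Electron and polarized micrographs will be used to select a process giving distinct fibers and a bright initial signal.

We will make collection at about 50 °C the primary condition, pairing each run with an unheated control. Simply minimizing temperature could prolong the uncrosslinked period during which fibers coalesce and lose order, whereas quicker curing on a warm drum may preserve them. Since this expectation has only qualitative support, the pairs will decide the process. All films will be washed in dichloromethane, then scored separately for fiber definition and for birefringence at comparable thickness. Low scores will prompt efforts to accelerate gelation before any attempt at cooling.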